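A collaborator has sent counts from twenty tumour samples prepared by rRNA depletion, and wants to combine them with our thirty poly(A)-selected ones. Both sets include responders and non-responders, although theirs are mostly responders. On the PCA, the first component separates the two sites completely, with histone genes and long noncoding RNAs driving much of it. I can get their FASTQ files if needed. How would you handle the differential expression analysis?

I'd estimate the response effect within each site, then combine the estimates. Your PCA is what you'd expect, because poly(A) selection misses most histone mRNAs and many long noncoding RNAs. Since both sites have both outcomes, response can still be separated from protocol.

1. Get the FASTQs and process all fifty through one pipeline and annotation, counting exonic reads with the right strandedness for each kit. Confirm that both sites define response and time their biopsies alike.

2. Keep genes adequately expressed in both sets, say at least ten counts in a quarter of each site's samples. Focus on protein-coding genes, drop the replication-dependent histones and normalise after filtering. Check each site's PCA for outliers.

3. Run DESeq2 separately for each site, adding only essential covariates, such as subtype or tumour purity.

4. Combine the unshrunken log fold changes and standard errors by fixed-effect, inverse-variance meta-analysis, for example in metafor, then apply Benjamini-Hochberg correction at 5%. Two cohorts are too few to estimate random effects well.

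5. Plot the two sites' fold changes against each other, and trust most the hits that agree in direction and rough size. They needn't be significant in both.

The number to check first is how many non-responders they have, because that limits what their cohort adds. With fewer than about five, I'd instead fit all fifty in limma-voom with sample quality weights and the design ~ site + response, then check that the top hits survive dropping each of those non-responders. With only one or two, make your thirty the primary analysis and use theirs as a rough check on direction.

Avoid testing on ComBat-corrected counts, since correction with unbalanced groups can remove real signal or exaggerate significance. For plots only, use removeBatchEffect with response protected in the design. If few genes pass, run gene set enrichment on the ranked statistics, as pathways often show up at this sample size when individual genes don't.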